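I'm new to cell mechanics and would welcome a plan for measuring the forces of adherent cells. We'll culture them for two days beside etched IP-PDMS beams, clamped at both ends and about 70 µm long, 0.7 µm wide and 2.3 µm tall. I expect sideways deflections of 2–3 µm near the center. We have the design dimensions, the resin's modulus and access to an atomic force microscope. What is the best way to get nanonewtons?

Above all, calibrate with the beams under liquid. A stiffness taken in air makes forces about six times higher, while one modeled from your dimensions and modulus is roughly three to eight times below the wet value.

Print calibration beams at the edge of a substrate and give them the same processing as your culture beams. Turn the substrate through 90° so the probe pushes the way the cells pull. Use a calibrated tipless cantilever of about 0.005 N/m.

In medium, take slow curves on rigid substrate and at midspan, beginning with a 1.2–2 nN setpoint and 3–8 µm of travel. The rigid slope divided by the beam slope is S. Your stiffness is k = k_c/[(S − 1)cos²θ], with k_c the cantilever's stiffness and θ its tilt. Repeat at 37°C across the two days, expecting little change.

Stretching may stiffen the beams at deflections as large as yours, so extend the curves until the beam itself moves 3–4 µm. Use F = kδ if the response stays straight, and look up each force on the wet curve if it bends.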